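Dear Tomas,

It would be easy to read pressure responses in mouth cells labeled by Atoh1-CreERT2 as coming from Merkel cells, since that driver marks these touch sensors in mouse skin. In the mouth, however, it can label mostly other cells, which respond to pressure as well.

Likewise, several genes for bacterial bile acid conversion appear in stool from people with short bowel syndrome even when the products are almost missing. Other bacteria probably contribute related genes. Both tests detect something real, but the first can give it the wrong owner, and the second probably does too.

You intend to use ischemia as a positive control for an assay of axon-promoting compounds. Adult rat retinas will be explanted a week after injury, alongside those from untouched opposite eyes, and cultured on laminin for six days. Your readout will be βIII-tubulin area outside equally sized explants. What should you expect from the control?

You too are taking one sign of identity into changed surroundings, where anything else displaying it will enlarge your result. Read tubulin for the driver or the genes, and axons for the Merkel cells or converting bacteria. Expect more area after ischemia, but expect it to overstate the gain in axons. Your control could appear to validate an assay that partly measures something else.

The particular fact you need is that ischemia draws more Müller cells and astrocytes out of explants, and some express βIII-tubulin. Real regrowth may increase as well, but area can rise without it. Please co-stain for the glial marker GFAP and count, blind, only the tubulin-positive, GFAP-negative fibers crossing a line 200 µm out. Average five to eight explants per retina, and accept ischemia as your positive control only if those counts exceed the opposite eye's.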